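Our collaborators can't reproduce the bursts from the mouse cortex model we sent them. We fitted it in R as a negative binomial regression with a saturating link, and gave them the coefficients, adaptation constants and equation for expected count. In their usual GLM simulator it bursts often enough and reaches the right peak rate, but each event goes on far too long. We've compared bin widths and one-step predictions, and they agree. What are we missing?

They're probably missing the dispersion parameter and drawing Poisson counts, the usual GLM default. One-step predictions would still agree because they test only the mean. Negative binomial sampling produces many more low counts at high rates, and those dips help break the feedback that sustains a burst. At quiet rates the two distributions are similar, so bursts still start readily.

1. Ask what their sampler draws, and try rpois in your own simulation. If you get their long bursts, you've found the cause.

2. Send the fitted theta, per unit if applicable, and state that the variance is mu + mu²/theta. Some packages expect 1/theta.

3. Have them replace the draw, with no refitting, since a Poisson refit changes the couplings and may barely burst. In R it's rnbinom(n, size = theta, mu = mu). NumPy's negative_binomial and MATLAB's nbinrnd take theta and p = theta/(theta + mu). If they must use Poisson, multiply the mean after saturation by a fresh gamma draw for each unit and bin, with shape theta and scale 1/theta.

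4. Compare the variance and fraction of zeros from 100,000 draws at the peak expected count.

If the samplers already agree, replay the same whole burst through both simulators, letting each update its own adaptation state, and find the first bin where they diverge.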